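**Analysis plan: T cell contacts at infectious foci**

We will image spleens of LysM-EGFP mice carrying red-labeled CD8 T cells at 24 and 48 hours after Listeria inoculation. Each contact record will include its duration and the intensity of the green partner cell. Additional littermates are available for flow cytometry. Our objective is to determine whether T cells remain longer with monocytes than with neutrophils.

**Working assumption.** We expect both partner types to have similar EGFP levels in established infection, although neutrophils are severalfold brighter at rest. Assigning partners with a resting threshold would mix the groups and could conceal a difference in contact duration.

**Validation.** Because evidence on the onset and degree of convergence is scant, we will analyze uninfected and dose-matched infected spleens at both times with identical cytometer settings. CD11b-positive cells will be classified as neutrophils (Ly6G-positive, Ly6C-intermediate) or monocytes (Ly6G-negative, Ly6C-high) without reference to EGFP. Uninfected controls must show separate EGFP peaks.

For each mouse, we will scale identically binned EGFP histograms to sum to one and add the smaller value from each bin. Half of this overlap is the lowest achievable classification error for equally common populations.

**Reporting.** Unless brightness separates the populations at the relevant time, green partners will be pooled as myelomonocytic cells. The comparison between subsets will then require a second imaging label, verified against surface markers in infected spleen. Contact durations will be summarized per mouse.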